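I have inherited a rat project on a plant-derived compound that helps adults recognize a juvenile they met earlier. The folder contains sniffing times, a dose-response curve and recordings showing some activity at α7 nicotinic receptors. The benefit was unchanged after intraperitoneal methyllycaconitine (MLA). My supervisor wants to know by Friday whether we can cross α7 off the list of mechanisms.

Before crossing anything off, I need to know how many brain receptors were blocked, and nobody measured that. In mice, even 10 mg/kg MLA may leave over four fifths free. With fractional occupancy f, the agonist requirement rises by 1/(1 − f), so about 20% more compound would overcome it. That estimate is thinly supported, labs disagree, and rats may differ, so I must check ours.

I will request NS-6740, which can nearly saturate mouse brain α7, and compare it with MLA and vehicle in about four rats per dose, matching our behavioral route and timing. Forebrain radioligand binding gives f as 1 − treated specific binding/vehicle specific binding.

Once I have a nearly saturating dose, I will pair it with a low, dependable dose of our compound. The blocker must also suppress our compound's α7 currents, spare its other targets, stop a reference agonist's benefit, and leave sniffing and recognition unchanged by itself.

On Friday I will say that α7 stays on the list.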